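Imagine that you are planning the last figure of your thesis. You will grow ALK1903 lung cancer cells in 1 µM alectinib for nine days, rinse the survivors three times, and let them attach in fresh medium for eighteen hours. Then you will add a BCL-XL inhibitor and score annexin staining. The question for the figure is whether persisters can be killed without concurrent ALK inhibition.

Look at those eighteen hours. ALK phosphorylation in these persisters is still low a full day after alectinib removal, and recovers by about two weeks. You will be treating cells whose ALK remains suppressed, however fresh the medium.

So set aside vehicle wells, and blot phosphorylated and total ALK at dosing and at scoring, beside untreated parental cells and persisters left on drug. Reserve "without concurrent ALK inhibition" for cells that have returned to near the parental level. For your eighteen-hour design, plan on the legend "in alectinib-free medium, with ALK phosphorylation still low at dosing".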